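In neutral phosphate medium with ferric chloride, the bacterium Pseudomonas putida runs short of iron and pours out a scavenging pigment, pyoverdine. Extra pigment then seems to inhibit production. Supply fresh ferrous sulfate instead, and untreated cells make almost none, revealing that the pigment stimulates its own synthesis.

A response can vanish from view simply because the comparison group is responding too. Neuroscientists can face the same difficulty.

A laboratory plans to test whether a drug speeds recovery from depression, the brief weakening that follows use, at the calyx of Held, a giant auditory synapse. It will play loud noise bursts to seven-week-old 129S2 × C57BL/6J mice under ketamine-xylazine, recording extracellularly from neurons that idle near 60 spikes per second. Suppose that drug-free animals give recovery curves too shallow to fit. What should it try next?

Before turning up the volume, consider what happens between stimuli. A system that keeps itself working has less left to show when an experimenter asks for more. Like the iron-starved culture, these synapses are busy beforehand, and their constant firing has probably weakened them already. The effect here shrinks rather than reverses: sound adds little depression, little recovery follows, and a useful drug could be discarded.

The counterpart of changing the iron salt is changing the mouse. Pure C57BL/6J animals idle at around 20–26 spikes per second. They lose high-frequency hearing with age, so use them at 30–60 days and test their hearing first. Measure each neuron's spontaneous rate, check that the drug doesn't shift it, and compare treatments separately below and above 20 spikes per second. Without the drug, synapses in the quieter group should weaken by about 40%, leaving a recovery large enough to measure.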